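A hasty reader, seeing a toxic protein turn up downstream of the neurons given its viral vector, would say that the protein had spread. But dying terminals possibly spill vector, letting the next cells make their own. A harmless reporter control misses this because its axons never break down.

An AKAP9 protein fragment, used to displace that scaffold from the Golgi, sets a related trap. It serves for brief experiments on cultured sensory neurons but lowers survival over days, and dying cells inflate the apparent block of axon regrowth. In both cases, damage done by the tool resembles the biology being sought.

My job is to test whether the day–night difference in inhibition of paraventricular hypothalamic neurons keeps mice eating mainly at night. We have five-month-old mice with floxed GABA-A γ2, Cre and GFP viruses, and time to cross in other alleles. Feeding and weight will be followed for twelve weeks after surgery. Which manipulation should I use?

Plain deletion is tempting, but it leaves the cells unrestrained for three months. A GFP control would be as uninformative about that injury as the harmless reporter, and an early recording would cover only the period when the tool behaves, as with the fragment. Adult γ2 deletion can look fine at week four and kill these neurons by weeks eight to twelve, probably by overexciting them. I would get a lesion's obesity and flat feeding, and overrate the inhibitory rhythm.

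So I'll cross in a Rosa26 lox-stop-lox γ2 allele and inject Cre in adulthood, exchanging the native gene for a constant copy. I'll check that protein stays near normal at four times of day and that currents persist without a day–night difference. Cleaved caspase-3 and reporter-independent counts at weeks four, eight and twelve will test survival, with Cre-injected wild types covering vector toxicity.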